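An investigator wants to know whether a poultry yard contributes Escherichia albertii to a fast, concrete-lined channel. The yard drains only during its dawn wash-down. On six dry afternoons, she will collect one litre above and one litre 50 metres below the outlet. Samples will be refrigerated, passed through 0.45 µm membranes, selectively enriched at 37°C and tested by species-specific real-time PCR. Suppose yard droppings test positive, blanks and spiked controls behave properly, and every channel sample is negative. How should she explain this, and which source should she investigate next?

A grab sample describes the water passing at the moment it is taken. The yard discharges only at dawn, and the channel is fast. At an illustrative 0.5 metres per second, water would pass the downstream point less than two minutes after leaving the outlet and be kilometres away by afternoon. A concrete lining also offers relatively little sediment or slack water to retain bacteria and release them later. Some might persist in biofilm, but there is no reason to expect enough to appear reliably in one litre hours afterwards. On dry days, there is no rain runoff to supply a second pulse.

Her afternoon samples would therefore probably be negative whether the yard contributes heavily or not at all. Repeating them six times repeats the same mismatch in timing. The blanks and spikes show that the laboratory method works, but they cannot show that she collected water affected by the discharge. The positive droppings establish that the organism is present in the yard, leaving open whether it reaches the channel.

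She should sample the effluent itself during wash-down, together with paired upstream and downstream samples just before, at short intervals during, and shortly after the discharge, on several mornings. A float or tracer would help her time the downstream collection and check that she is sampling within the plume. Positive effluent would demonstrate an input, and downstream positives coinciding with it while upstream water stays negative would show its effect on the channel. Matching isolates from droppings, effluent and channel water would strengthen the attribution.

She should report that E. albertii was not detected on dry afternoons when the yard was not draining. The results do not clear the yard or point to another source, so the next source to investigate is still the poultry yard, this time at dawn.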